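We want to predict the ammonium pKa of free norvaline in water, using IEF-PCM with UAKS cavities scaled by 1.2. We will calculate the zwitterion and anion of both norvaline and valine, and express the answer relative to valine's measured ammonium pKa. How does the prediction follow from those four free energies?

Against computed water and hydronium, these settings give unfitted amino acid values about two units high, which would call for compensated D-PCM. Here the reference is valine, a close analogue of the same charge type.

Define D = G(anion) − G(zwitterion). For either molecule,

true pKa = [D + G(hydronium) − G(water)]/(2.303RT) − 1.74 − b,

where b is the calculation's error. Subtracting valine's equation eliminates water, hydronium and 1.74 exactly, while the similar errors largely cancel:

pKa(norvaline) ≈ measured pKa(valine) + [D(norvaline) − D(valine)]/(2.303RT).

Evaluate this with ordinary IEF-PCM.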